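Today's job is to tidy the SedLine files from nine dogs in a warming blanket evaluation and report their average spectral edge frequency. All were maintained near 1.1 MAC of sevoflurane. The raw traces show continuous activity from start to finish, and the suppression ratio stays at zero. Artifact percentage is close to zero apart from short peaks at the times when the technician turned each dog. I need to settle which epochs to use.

Before deleting anything, I ask whether the flagged epochs could contain a brain state I need to keep. That happens when anesthesia is deep enough to flatten the EEG, which SedLine sometimes reports as artifact in a dog that has not moved. Removing those epochs makes the anesthetic look lighter than it was.

Low artifact alone would not settle the question, but the waveforms do. Activity is continuous throughout, and the suppression ratio agrees. These files contain no flat periods to be mistaken for interference. Almost no artifact is what I would expect from continuous anesthetic EEG, and turning a dog readily disturbs the leads.

Ordinary cleaning is right here. I will apply our usual artifact cutoff to all nine files and drop the epochs around the turns that exceed it, since motion would distort the spectrum. Then I will average spectral edge frequency within each dog and summarize across dogs. My methods paragraph will give the cutoff and the amount of recording removed, and the results can go out today.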